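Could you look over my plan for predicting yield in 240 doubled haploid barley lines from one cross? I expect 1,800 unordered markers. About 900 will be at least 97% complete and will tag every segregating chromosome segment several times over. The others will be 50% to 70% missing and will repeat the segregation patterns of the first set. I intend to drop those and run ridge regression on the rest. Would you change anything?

Drop the sparse markers as you intend. Keeping them and imputing by random forest pays when filtering would sacrifice information, as it usually does when only a couple of hundred markers survive. Your 900 nearly complete markers already saturate the genome, and the others merely duplicate them, so hours of imputation would add almost nothing.

With at most 3% missing in the retained set, replace each gap with that marker's observed mean. Then fit your ridge regression and select on its predictions.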